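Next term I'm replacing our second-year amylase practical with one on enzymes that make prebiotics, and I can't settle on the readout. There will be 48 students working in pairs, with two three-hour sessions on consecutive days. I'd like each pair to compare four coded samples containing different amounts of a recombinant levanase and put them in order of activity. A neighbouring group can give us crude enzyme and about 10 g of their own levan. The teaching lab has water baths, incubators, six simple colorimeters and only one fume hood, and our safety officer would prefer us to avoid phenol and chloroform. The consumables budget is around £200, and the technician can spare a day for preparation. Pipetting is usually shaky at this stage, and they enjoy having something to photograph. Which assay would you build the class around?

I'd use radial diffusion in levan agar. Students load plates on day one, then photograph and measure zones on day two. Diameter should follow roughly the logarithm of enzyme dose, so shaky pipetting rarely changes the ranking.

- Pour 60 plates, each with 20 mL of 0.5% levan and 1.5% agar in 50 mM phosphate, pH 6. That uses 6 g of levan, gives each pair duplicates and should fit your budget and preparation day.
- Space the coded samples fourfold apart so the differences are obvious.
- Have students punch five wells with a straw and load 20 µL of each sample, plus a boiled control.
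- Incubate overnight at 30°C, bagged with lids uppermost.
- Photograph against black card with side lighting and a ruler, and average two diameters per zone.

Tell students to measure to the outer edge of any change, cloudy or clear. Partial digestion by an endo-levanase can make high-molecular-weight levan agar cloudier, so only strong samples may give a clear centre.

Try a dilution series on a few plates beforehand to check that diameter tracks dose, because your enzyme and levan batch may look different. If zones are faint, try flooding with ethanol for 15 to 30 minutes, away from flames, to precipitate undigested levan.

If the pilot disappoints, use a ten-minute digestion followed by phenol-free DNS reagent, read near 540 nm. That is better for teaching rates, but brings boiling baths, caustic reagent and colorimeter queues.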